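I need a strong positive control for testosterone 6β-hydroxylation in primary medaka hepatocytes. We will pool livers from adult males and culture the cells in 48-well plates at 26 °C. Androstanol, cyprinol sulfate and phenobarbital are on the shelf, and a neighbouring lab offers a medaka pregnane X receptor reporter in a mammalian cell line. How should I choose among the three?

That reporter would put the right receptor in the wrong cell. A response depends on how much compound survives to reach the receptor, as well as on what it does there, so two cell types can put the same agonists in different orders.

Two of your candidates, a steroid and a bile salt, are the sort of molecule that liver routinely processes. In zebrafish hepatocytes both underperform their reporter results, possibly through clearance, although that is untested. Millimolar phenobarbital gives about twice androstanol's activity there, even though fish lack the constitutive androstane receptor through which it acts in mammals. For medaka this is only a suspicion, but taking the reporter's winner could leave you with a feeble control.

Use the reporter to locate each concentration range, and let the hepatocytes decide which maximum is highest. Run all three compounds against vehicle, starting with 48 hours of exposure. Extend phenobarbital to about 3 mM with a viability check, and fit half-maximal concentration and maximum separately. If a good reporter agonist does poorly, measure how much remains in the medium. Adopt whichever compound gives the largest reproducible induction in healthy medaka cells.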